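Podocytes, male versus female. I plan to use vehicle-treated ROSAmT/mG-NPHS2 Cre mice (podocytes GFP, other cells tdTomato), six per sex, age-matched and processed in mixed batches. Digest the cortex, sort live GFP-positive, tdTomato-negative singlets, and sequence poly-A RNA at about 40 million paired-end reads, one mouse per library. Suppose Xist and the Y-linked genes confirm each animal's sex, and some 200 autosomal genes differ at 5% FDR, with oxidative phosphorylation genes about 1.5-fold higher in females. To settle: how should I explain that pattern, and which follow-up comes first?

In this reporter, Cre excises tdTomato and switches on membrane GFP in podocytes, while other cells stay red. The sort therefore selects in both directions. An endothelial or mesangial cell fails the GFP gate, and one stuck to a podocyte should fail both the tdTomato and singlet gates. Mixed batches spread digestion and sorting variation across the sexes, and each library is an independent animal.

Could carried-over cells still produce the pattern? They would have to be richer in oxidative phosphorylation transcripts than podocytes and consistently more abundant in female samples. Endothelial and mesangial cells are not especially rich in mitochondria. Even for a tubular contaminant with, say, five times the podocyte level, a 1.5-fold rise would require roughly an eighth of the female RNA to be foreign, with almost none in males. That is far beyond the few percent of impurity expected from these gates, so I will read the difference as belonging to podocytes.

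The explanation is that female podocytes express the oxidative phosphorylation programme more strongly at baseline, relative to their other transcripts. A modest, coordinated shift suggests greater mitochondrial content or biogenesis. Oestrogen signalling through regulators such as PGC-1α is a reasonable candidate, although androgen effects and sex chromosome dosage could also contribute. Xist and the Y-linked genes confirm sample identity but do not distinguish these causes.

The first follow-up is to find out whether the transcript difference reaches the mitochondria. In an independent cohort, I will measure respiratory complex proteins and mitochondrial-to-nuclear DNA ratio in sorted podocytes, with oxygen consumption per cell if yields allow. More protein and more mitochondrial DNA would favour greater mitochondrial content, while higher respiration would establish a functional difference. If that holds, gonadectomy with and without hormone replacement comes next, to identify what drives it.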